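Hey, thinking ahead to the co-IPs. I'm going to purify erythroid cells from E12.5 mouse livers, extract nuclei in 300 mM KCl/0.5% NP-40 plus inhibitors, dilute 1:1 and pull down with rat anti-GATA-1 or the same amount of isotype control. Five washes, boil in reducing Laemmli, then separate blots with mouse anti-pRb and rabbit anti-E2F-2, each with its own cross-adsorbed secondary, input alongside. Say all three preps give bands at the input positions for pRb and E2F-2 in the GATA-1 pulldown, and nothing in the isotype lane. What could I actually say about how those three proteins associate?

The two pulldowns should differ only in whether GATA-1 is captured, so the first question is whether their backgrounds really cancel. Reduced rat heavy chain runs near 50 kDa, close to both GATA-1 and E2F-2, and could imitate a band. However, the same amount of the same isotype is present in the control, and the secondaries are cross-adsorbed, presumably against rat. Cross-reaction strong enough to create the E2F-2 band should therefore show in both lanes. A clean control makes this explanation unlikely, and heavy chain cannot account for pRb at about 110 kDa.

One background does not cancel. Captured GATA-1 can bring DNA fragments with it, along with neighbouring proteins, whereas control IgG recruits no such DNA. Extraction at 300 mM KCl leaves most bulk chromatin in the pellet, so bridging is unlikely to explain everything in a well-cleared, unsonicated extract. It remains possible for these DNA-associated proteins, and persistence after Benzonase or ethidium bromide treatment would argue against it.

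The larger limit is that each blot samples the whole population of captured GATA-1. If some molecules carried pRb and others carried E2F-2, the blots would look exactly as they would if all three were bound together. Known binding between pRb and E2F-2 makes a shared complex plausible, but this experiment cannot distinguish the two arrangements.

The supported statement is that endogenous pRb and E2F-2 each specifically and reproducibly co-immunoprecipitate with GATA-1 from E12.5 fetal liver erythroid nuclear extracts. That is consistent with a three-protein complex, without establishing one, showing direct contact or identifying a bridging partner. Demonstrating a shared complex would take a sequential IP, with native elution of the GATA-1 pulldown, recapture with anti-pRb and blotting for E2F-2. Direct binding would need purified proteins.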